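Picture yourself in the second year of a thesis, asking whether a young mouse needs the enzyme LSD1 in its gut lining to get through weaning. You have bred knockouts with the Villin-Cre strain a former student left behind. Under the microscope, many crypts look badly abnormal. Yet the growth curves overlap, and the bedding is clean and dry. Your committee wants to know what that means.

Ask how much of that gut is really mutant. Each crypt renews its own patch of lining, so one that Cre misses goes on supplying normal cells. With the constitutive Robine strain, something like a quarter of the lining may retain LSD1, and the animal looks fine. Remove it everywhere, and pups generally lag in weight and go on to have diarrhea. We think the spared patches do the work for the rest.

So choose your driver by stock number. For Lsd1, you want JAX 021504. Then, before breeding a cohort, make Swiss rolls from several knockouts, duodenum through colon, and stain for the protein. Why not PCR? Because a half-deleted gut gives you a band too. Make sure the stroma lights up, count positive crypts, and divide by the total, segment by segment, mouse by mouse. You need essentially zero, both now and when the experiment ends.

I should add that not every laboratory sees the same pattern, and strain background may play a part. Do the count in your own colony.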